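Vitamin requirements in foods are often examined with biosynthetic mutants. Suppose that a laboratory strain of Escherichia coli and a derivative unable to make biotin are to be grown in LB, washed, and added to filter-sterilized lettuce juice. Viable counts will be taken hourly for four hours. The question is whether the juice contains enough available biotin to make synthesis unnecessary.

A quick reading of matching curves would credit the juice with biotin that may have come from the LB. Washing removes spent medium but leaves cofactor held inside cells. Preculture is known to decide the outcome for Listeria menaquinone mutants, which multiply normally for hours in macrophages after rich broth and poorly after limitation. For biotin in juice, the following comparison shows whether it matters.

Find a biotin concentration that limits the mutant's yield in defined medium. Grow both strains at that concentration, in the same medium with excess biotin, and in LB. Add equal viable numbers from each culture to plain juice and to biotin-supplemented juice, and calculate the increase from a count taken just after inoculation.

A mutant that fails even after excess biotin, or that supplementation cannot rescue, calls for examining the medium, starvation injury, biotin delivery or a missing intermediate. If the limited mutant matches its parent in plain juice, report that synthesis was unnecessary over the period tested. If it alone falls behind and added biotin restores growth, report that the need for synthesis depends on previous biotin supply.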